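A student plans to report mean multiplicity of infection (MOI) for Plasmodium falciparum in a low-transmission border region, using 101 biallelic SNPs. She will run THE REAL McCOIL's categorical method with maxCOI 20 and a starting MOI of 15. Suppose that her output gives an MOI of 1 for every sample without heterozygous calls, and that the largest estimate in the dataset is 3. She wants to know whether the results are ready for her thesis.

A single clone has only one allele at each SNP, so samples lacking heterozygous calls should be estimated at about 1.

Question 1. When do her settings break that expectation?

In simulated low-transmission P. falciparum data, a cap of 20 and a start of 15 give some single-clone samples estimates in the teens despite no heterozygous calls, raising the mean. That is why a locally realistic cap is the recommended starting point. Most samples are still estimated accurately, and the worst errors cluster in a few datasets.

Question 2. How can she tell whether her run is affected?

She should set each estimate beside its sample's heterozygous count and look for values well above 1 where the count is zero. Hers are all 1. Nothing in the dataset exceeds 3, so no estimate is in the teens or pressed against the cap.

Question 3. Does she need to rerun with a lower cap?

No, because the artifact is absent from this run. She should keep it and report the mean, stating the cap of 20 and the starting MOI of 15.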